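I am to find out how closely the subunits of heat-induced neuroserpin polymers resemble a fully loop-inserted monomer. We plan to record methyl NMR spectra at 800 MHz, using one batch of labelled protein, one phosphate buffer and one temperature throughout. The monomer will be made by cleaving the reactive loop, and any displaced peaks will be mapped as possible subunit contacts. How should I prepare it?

Most people would worry first about matching solution conditions, but buffer and temperature are already the same for both samples.

What concerns me is that I must manufacture the thing I measure against. Wherever a prepared standard represents an ideal state, any departure from that state enters the comparison, and tends to be credited to the sample because nobody is studying the standard.

Here the cut decides how much loop enters sheet A. An early cut would leave the bottom of the sheet unfilled, and I could map that vacancy as a contact in the polymer.

This happens with α-1-antitrypsin. Glu-C cuts at P5–P4, leaving the strand four residues short and moving nearby methyl peaks by up to 0.3 ppm. The right reference there is cut at P1–P1′ with chymotrypsin, although much protein is lost as covalent complex.

For neuroserpin I can only suspect a similar artefact, and its loop needs its own enzyme. I will pilot proteases suited to its P1 residue, check the products by mass spectrometry, and choose one that cuts at P1–P1′ even if recovery is poor. Then I will scale up enough to cover the loss, and purify the free cleaved monomer away from complex and intact protein.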